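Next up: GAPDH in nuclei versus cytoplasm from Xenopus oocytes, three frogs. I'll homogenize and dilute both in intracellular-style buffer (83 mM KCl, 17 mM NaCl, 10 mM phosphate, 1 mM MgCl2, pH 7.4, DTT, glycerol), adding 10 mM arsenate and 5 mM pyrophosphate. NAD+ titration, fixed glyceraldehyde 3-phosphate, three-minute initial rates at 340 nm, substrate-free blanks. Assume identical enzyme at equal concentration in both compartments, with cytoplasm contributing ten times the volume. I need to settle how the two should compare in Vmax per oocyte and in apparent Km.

What I am measuring at 340 nm is NADH accumulating as glyceraldehyde 3-phosphate is oxidized. Arsenate makes the acyl product hydrolyse spontaneously, pulling the reaction forward, so the initial slope should track the amount of active GAPDH. Without GAPDH, I would expect essentially no slope above the substrate-free blank.

Could something else add or hide signal? Cytoplasm brings yolk, pigment and other dehydrogenases, but the blank accounts for scattering and for reduction of NAD+ by endogenous substrates. It would miss NADH consumption through triose phosphate isomerase and glycerol 3-phosphate dehydrogenase, since that route needs my added substrate. To distort the comparison, though, it would have to remove a sizeable share of the NADH in one fraction. With diluted homogenate, abundant GAPDH and little NADH present early on, I expect a minor effect, and linear traces that scale with extract volume would support that.

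I also wonder about pH 7.4, since this assay generally runs faster in more alkaline buffer. That may lower the absolute rate appreciably and shift the apparent Km. But identical enzyme in identical buffer experiences the same shift, so it cancels in the comparison. The fractions would have to end up at different pH values, which is unlikely when so little material is diluted into phosphate and pyrophosphate. The activity should remain readily measurable, so I see no reason to change the buffer.

I therefore expect cytoplasmic Vmax per oocyte to be about ten times the nuclear value, after correcting for dilution and the oocyte equivalents assayed. That puts roughly 91% of the activity in the cytoplasm and 9% in the nucleus, with equal activity per unit compartment volume. The apparent Km for NAD+ should be the same in both, because it does not depend on enzyme amount, and the normalized curves should overlap.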